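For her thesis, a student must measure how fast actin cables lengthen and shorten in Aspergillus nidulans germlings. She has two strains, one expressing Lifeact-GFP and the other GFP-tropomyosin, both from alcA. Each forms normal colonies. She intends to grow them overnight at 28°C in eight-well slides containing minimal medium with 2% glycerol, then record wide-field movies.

**Which culture will mislead her, and why?**

The Lifeact culture will. Glycerol suits tagged tropomyosin, but permits enough Lifeact expression to stabilize cables, making elongation about six times slower.

**What should she change?**

She should grow and image that strain with 2% threonine plus 0.01% glucose instead. Pairing the inducer with a little repressor lowers expression while preserving a usable signal.

**How will she know it worked?**

Rates should approach those of the tropomyosin strain kept on glycerol, roughly 0.4–0.6 µm/s. This check matters because the recipe has had little testing.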